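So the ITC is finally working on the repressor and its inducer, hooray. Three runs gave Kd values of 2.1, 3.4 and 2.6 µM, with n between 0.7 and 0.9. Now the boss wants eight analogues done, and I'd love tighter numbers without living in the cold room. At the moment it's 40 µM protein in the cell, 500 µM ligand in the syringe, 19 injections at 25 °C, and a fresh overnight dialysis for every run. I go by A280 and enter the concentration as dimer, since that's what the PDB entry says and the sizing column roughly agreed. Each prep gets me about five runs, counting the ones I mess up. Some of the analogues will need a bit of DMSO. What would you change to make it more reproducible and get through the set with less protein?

I'd dialyse each whole prep once, then spin it, measure A280 and flash-freeze single-run aliquots, checking that a thawed one still binds normally. Save the dialysate for all dilutions. Your spread is already respectable, and one carefully weighed stock per ligand should tighten it, since syringe concentration errors feed straight into Kd.

Use the same DMSO concentration throughout, say 2%, closely matched between cell and syringe. Rerun the inducer in it, and run ligand-into-buffer blanks, which cost no protein.

Check what your n means, too. A monomer extinction coefficient gives subunit concentration, so halve that for dimer. If you already did, 0.8 suggests either one ligand per dimer or two sites with only about 40% active protein. Ligand occupancy in the PDB entry, if it's a bound structure, will help you decide. I'd report n per subunit, since a sizing column can agree with the PDB and still miscount subunits. That won't change your fitted Kd values.

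If the heats are strong, try 25 µM protein, 300 µM ligand and 13 injections of 3 µL, assuming a 200 µL cell. That stretches five runs to eight, but going much lower will cost precision. For weak analogues, raise the ligand concentration as solubility allows and fix n at that prep's inducer value.

Run each analogue once, then repeat those that matter, with one inducer control per prep. If protein is still limiting, rank them by thermal shift first and save ITC for the best.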